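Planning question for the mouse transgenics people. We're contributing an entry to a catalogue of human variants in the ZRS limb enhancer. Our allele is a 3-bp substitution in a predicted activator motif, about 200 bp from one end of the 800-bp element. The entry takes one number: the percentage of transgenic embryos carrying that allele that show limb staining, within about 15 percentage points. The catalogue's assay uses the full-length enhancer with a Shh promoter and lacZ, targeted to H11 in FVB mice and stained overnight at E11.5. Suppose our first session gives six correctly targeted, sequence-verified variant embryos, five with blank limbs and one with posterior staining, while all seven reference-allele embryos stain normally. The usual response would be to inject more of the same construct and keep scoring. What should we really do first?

Let's start with what we have. One stained embryo in six is 17%, but its 95% Wilson interval runs from about 3% to 56%, far too wide for the entry. Before using more mice, we should ask whether further embryos could give us a precise but wrong number.

Could the blanks be technical failures? All seven reference embryos stained normally, so failed reagents or a generally insensitive assay are poor explanations. Correct targeting removes the usual worry about insertion position, and sequence verification argues against both a damaged enhancer in the blanks and a stray reference construct in the positive. Nor have we trimmed away sequence that might compensate for the mutation, since we are using the whole element.

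The less visible assumption is that correctly targeted embryos are equivalent. They can differ in mosaicism, exact stage or copy number, and a weakened enhancer might reveal differences that the reference tolerates. Our one positive could, for example, carry extra copies. That would matter if we were claiming that the allele is intrinsically variable, or predicting its penetrance in people. But we are asked for the fraction of transgenic embryos that stain in this particular assay, and that fraction includes the assay's ordinary variation. Explaining the positive would neither entitle us to exclude it nor narrow our interval.

Might a different experiment get us there faster? Longer staining could reveal faint activity, and a binding assay or a motif deletion could test the predicted activator site. Each answers a different question, however, and none supplies the catalogue's percentage. What we lack is simply embryos. If the proportion stays near one in six, about 25 in total will give roughly 15 points either way at 95% confidence, but our data also allow a proportion near one half, which needs about 40.

We can be confident that the usual response is right here. We inject more of the same construct under the unchanged protocol, score about 40 verified variant embryos including these six, and report the percentage with limb staining.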